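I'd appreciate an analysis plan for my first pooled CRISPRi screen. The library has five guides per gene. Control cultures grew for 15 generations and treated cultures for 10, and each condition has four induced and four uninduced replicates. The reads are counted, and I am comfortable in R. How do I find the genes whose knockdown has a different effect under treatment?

Your main risk is the unequal generation count. Ideally, control log2 fold changes would be 1.5 times the treated ones, but real depletion can lag or level off. A guide stalled at −3 in both would score −0.2 per generation in controls and −0.3 under treatment. A linear covariate makes the same mistake, and replication cannot remove a shared bias.

1. Plot control against treated log2 fold changes for every guide and add a smooth curve. If it is straight with slope 1.5, linear scaling is enough. Otherwise, continue.
2. Convert to counts per million. Within each condition, average the uninduced replicates to obtain each guide's baseline, b, and remove guides with poor coverage.
3. For each induced abundance x, estimate strain doublings as n = m + log2((x + 0.5)/b), setting m to 15 or 10.
4. Assemble one matrix, N, with guides in rows and all eight induced samples in columns. Run limma's normalizeBetweenArrays(N, method="cyclicloess") to get n*. This is the crucial step, and both conditions must go in together.
5. Calculate b × 2^(n* − m), rescale each sample to its original read total, and round. Uninduced counts stay as they were.
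6. Redraw the plot. If the slope is about 1.5, define exposure as generations of induction, zero for uninduced samples, then center and scale it. If the slope is about one, use induced versus uninduced, or you will correct twice.
7. Fit ~ condition * exposure in DESeq2. Test the interaction with, for example, lfcThreshold=1 and adjusted P below 0.05, remembering that the threshold's units follow your exposure coding.
8. Check that interactions center on zero at all depletion levels and that ribosomal genes seldom appear. Set aside guides at the count floor in both conditions.

The correction assumes most similarly depleted guides respond alike, so it may remove a real global treatment effect. It also lacks benchmarking. Measure growth rates of your key mutants individually, and match generation numbers next time.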